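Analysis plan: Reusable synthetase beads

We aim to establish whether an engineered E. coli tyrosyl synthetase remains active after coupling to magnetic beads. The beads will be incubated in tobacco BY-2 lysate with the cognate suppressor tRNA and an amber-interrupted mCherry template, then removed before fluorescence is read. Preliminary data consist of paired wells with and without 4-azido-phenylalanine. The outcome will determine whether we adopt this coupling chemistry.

Scoring those pairs alone could endorse a coupling that inactivates the enzyme. BY-2 synthetases appear able to load the azide onto this tRNA, producing analogue-dependent fluorescence themselves. Because that evidence is preliminary, every run will measure the effect using otherwise complete reactions with enzyme-free beads (H). Our primary endpoint will be (C − H)/R, where C uses enzyme-coated beads, R uses uninterrupted mCherry, and all readings are blank-corrected. We will claim activity only if C exceeds H across independent runs. A tie will leave activity unproven, however bright the wells are.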